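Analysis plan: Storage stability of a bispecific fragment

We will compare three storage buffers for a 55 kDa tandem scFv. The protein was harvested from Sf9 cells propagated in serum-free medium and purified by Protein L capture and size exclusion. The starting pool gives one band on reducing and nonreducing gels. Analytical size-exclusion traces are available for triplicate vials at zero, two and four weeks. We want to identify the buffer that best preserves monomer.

Integrating the monomer peak is the usual first choice, and we will use it. That area can overstate product when the feedstock contains bovine serum or plasma, because a kappa species near 50 kDa can accompany monomer through both columns. IgG and albumin complexes can also carry over. These cultures received no serum, so neither Protein G cleanup nor a contaminant correction is warranted. For each vial, we will divide monomer area by total protein peak area and compare the decline across buffers. We will also track total area to detect precipitation losses.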